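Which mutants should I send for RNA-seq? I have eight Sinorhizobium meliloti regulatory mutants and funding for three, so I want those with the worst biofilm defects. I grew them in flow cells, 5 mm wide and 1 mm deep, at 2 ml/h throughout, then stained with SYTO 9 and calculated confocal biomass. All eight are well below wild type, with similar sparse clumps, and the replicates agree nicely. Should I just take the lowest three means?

The detail that stands out is "2 ml/h throughout". Wall shear is about 6μQ/(wh²), from viscosity, flow, width and depth, so yours is below 1 mPa. Unattached cells can linger under that, and SYTO 9 shows them dead or alive. Your mutants may look alike because loose material masks their differences, and consistent replicates cannot rule that out.

Rank them again after a flush. Nobody has established a general recipe, so ramp up the flow in spare wild-type channels until drifting ceases and biomass flattens out, stopping short of tearing. Apply that rate and duration to every channel, using complete medium at growth temperature. Look at identical fields before and after to learn how much was loose. Then slow to 2 ml/h, stain with SYTO 9 and propidium iodide, and rank by retained biomass with intact membranes.

Before paying for sequencing, make sure the wild type survived the flush, your three picks grow planktonically in that medium, and complementation gives them back a biofilm that stays put.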